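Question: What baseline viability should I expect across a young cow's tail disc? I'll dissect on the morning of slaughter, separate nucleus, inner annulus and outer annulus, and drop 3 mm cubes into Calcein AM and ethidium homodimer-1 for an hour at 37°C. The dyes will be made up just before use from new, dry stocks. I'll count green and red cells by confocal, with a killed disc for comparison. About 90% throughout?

Best answer: People usually worry about hydrolysed Calcein AM, but your fresh stocks take care of that.

Think instead about giving the same soak to materials that range from gel to tough fibre. Anything applied from outside can act only where it arrives, so the least permeable sample tends to give the weakest response. Entomologists can mistake a potent, greasy insecticide for an inactive one until they add a little surfactant, which probably improves its delivery across waxy surfaces.

Calcein AM is greasy too, and your outer annulus probably keeps much of it out. Whatever the exact mechanism, it misses living cells there even in small cubes, whereas ethidium still finds the dead. Your disc may well be 90% alive, but the outer annulus could read about 3%. The nucleus is less affected, so you would see a convincing, false pattern of regional death.

To get readings near 90%, put the cubes in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for one hour at 37°C before staining. Don't count on a longer dye incubation instead, and don't be reassured by the killed disc, which lacks green whether or not calcein gets in. Fresh tissue is the real test. Look for more than roughly 85% in all three regions, and repeat those live controls in later experiments.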